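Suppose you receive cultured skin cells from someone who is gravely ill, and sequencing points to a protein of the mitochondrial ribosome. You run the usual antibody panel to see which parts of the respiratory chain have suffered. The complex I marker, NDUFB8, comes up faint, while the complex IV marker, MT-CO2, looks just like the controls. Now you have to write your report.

Please don't write "isolated complex I deficiency" yet. Yes, mitoribosomes make MT-CO2, but its band can look healthy while complex IV is failing, even in someone this sick. We don't know how commonly that happens, so check your own cells. Run another membrane for nuclear-encoded COX4 and, above all, measure the enzyme's activity. If activity falls below your reference range, complex IV is deficient. To call it spared, you need normal activity plus several normal subunits. And never let that reassuring band talk you out of the variant.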